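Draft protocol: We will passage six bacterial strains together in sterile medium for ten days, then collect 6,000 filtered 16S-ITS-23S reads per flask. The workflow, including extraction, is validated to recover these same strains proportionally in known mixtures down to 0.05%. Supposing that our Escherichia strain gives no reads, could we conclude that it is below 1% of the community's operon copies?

Comments: Most reviewers would worry about shallow sequencing, but 6,000 reads should include about sixty from a member at 1%.

The subtler issue is inferring scarcity after copying a mixture, since poorly recovered sequences stay hidden at any depth. Gene copy-number assays likewise read one short when a variant blocks a primer. Long 16S-ITS-23S profiles can miss a genus at 10% while detecting it elsewhere. Results vary across labs, so each must check its recovery.

Your validation is that check. Dropout needs a poorly recovered member, and these exact strains come through in proportion. The conclusion would hold.

1. Sequence as planned and record each flask's read count, N.
2. For a zero, calculate the 95% ceiling as 3/N, here 0.05%.
3. Report the strain as below that ceiling, citing the validation.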